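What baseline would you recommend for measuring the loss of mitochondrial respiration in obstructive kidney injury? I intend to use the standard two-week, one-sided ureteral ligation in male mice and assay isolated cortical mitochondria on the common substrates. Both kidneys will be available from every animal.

Use sham-operated mice harvested at the same time. Mitochondria from the unligated kidney lose about half their ADP-stimulated succinate respiration, although some other readings stay normal. Comparing sides cancels shared damage, so similar values don't demonstrate health.

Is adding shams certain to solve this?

It removes that cancellation, but it doesn't guarantee that you'll find the same deficit. The halving is established for male BALB/c mice at day 14, and other strains need checking. Run the shams, and compare each kidney with them on every endpoint.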